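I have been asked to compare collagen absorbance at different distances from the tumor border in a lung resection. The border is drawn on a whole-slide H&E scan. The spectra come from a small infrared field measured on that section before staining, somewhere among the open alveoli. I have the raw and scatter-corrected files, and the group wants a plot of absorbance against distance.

Every distance depends on where I place that field. Mutual information (MI) between cluster maps is tempting, but it rewards any consistent pairing, including tissue on glass. A half-empty window could win even if background has its own label, so I need to charge for those pairings.

I'll mark background from integrated raw absorbance, since scatter correction makes empty pixels look absorbing. In the scan, I'll subtract the glass color in optical density and mark near-white pixels. After matching pixel sizes, I'll run k-means on the tissue with eight spectral and ten stain clusters.

Then I'll maximize restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b), with α = 0.25 and base-two logarithms throughout. MI includes background, b is the fraction of pixels empty in both images, and m is the fraction empty in just one. The last term is zero when b is zero. Tissue clusters remain free to pair however they fit.

Before plotting anything, I want alveolar walls that overlap, a small m, and a location that survives changing α and the cluster counts.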